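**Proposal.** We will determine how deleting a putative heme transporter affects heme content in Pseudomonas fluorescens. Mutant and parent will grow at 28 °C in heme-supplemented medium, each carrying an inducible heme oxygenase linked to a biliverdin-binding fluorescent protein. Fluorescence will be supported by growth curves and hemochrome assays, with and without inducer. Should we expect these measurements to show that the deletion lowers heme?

**Review.** Your checks are varied, but all use cells equipped with a probe that acts on its own target. Such probes can quietly displace the baseline, leaving the results in excellent agreement. Neuroscientists face this when clean pipette recordings miss connections in brain slices, possibly because solution spilled on approach has already dampened transmission.

Your counterpart to that spill is oxygenase made before induction. If it disturbs mutant and parent differently, the hemochrome assay will accurately confirm a difference that depends on the construct. You may well see a consistent deficit, while the deletion alone could lower heme, raise it or do nothing.

The uninduced strains cannot serve as sensor-free controls. In P. aeruginosa, a transporter mutant can be low by fluorescence and chemistry, stay low without inducer, and be high with empty vector. Leakage is only the suspected cause, and I cannot say whether your species behaves alike. Please add empty-vector mutant and parent, matched for medium, heme supply and harvest time. Compare biomass-normalized heme ratios across all three conditions, blot uninduced cells for tagged oxygenase, and rest any claim about the deletion on the empty-vector result.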